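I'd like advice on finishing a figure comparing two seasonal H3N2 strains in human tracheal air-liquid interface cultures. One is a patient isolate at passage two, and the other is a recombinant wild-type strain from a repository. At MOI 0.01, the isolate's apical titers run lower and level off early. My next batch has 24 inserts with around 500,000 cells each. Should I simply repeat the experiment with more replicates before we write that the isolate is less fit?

Use that batch to vary the dose, with 0.001 as your main comparison. More replicates at 0.01 would measure the gap more precisely without telling you what causes it.

Even two passages can leave a stock with defective interfering particles. They escape titration, compete with intact virus and can trigger interferon. With r of them per infectious unit, the share of initially infected cells that also receive one is about 1 − exp(−r × MOI). If r were 20, that would be about 2% at 0.001, 18% at 0.01 and 86% at 0.1. Your isolate could thus trail at your present dose and keep pace at a tenth of it.

1. Record 0.001 as the primary dose before you begin.
2. Give each virus three inserts at each of 0.001, 0.01 and 0.1. Use spares for cell counts and mock infections.
3. Multiply MOI by the count. For 500,000 cells, apply 500, 5,000 or 50,000 infectious units, then sample on your existing schedule.
4. Verify infection in all the lowest-dose inserts. If any fail, redo both viruses at about 0.003.
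5. Test the strain-by-dose interaction on log titers in a repeated-measures model. Also plot each virus's doses together, watching for a peak that drops when it should merely come sooner.

If the isolate falls behind only at higher doses, with flatter curves, you probably have a stock artifact. Assay defective genomes, and retest 0.001 and 0.1 using an independently prepared stock to see whether the deficit goes away. If it trails at all three doses before the plateau, your fitness claim gains support. Trailing only at 0.001 may indicate slower spread that larger inocula mask.

The evidence behind these particular doses is slim, so let those checks establish whether 0.001 is sufficiently low for your material.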